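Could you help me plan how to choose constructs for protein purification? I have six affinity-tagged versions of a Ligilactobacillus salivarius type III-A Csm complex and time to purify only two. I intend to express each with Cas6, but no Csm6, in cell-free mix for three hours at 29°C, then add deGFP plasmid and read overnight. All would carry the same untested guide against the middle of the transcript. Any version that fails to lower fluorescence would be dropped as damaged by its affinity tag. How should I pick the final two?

Your shortlist depends on an assay that can show repression, and this schedule could make you discard good constructs. Without Csm6, expressing this complex ahead of the reporter can erase its repression. The reason is unsettled and the evidence comes from a single guide and extract, so check it in your mix.

Begin with the untagged complex and add all plasmids at time zero. Screen several guides, including early transcript sites lacking an anti-tag, the flank that pairs with the crRNA's repeat-derived end. If nothing represses, run the likeliest guide and a nontargeting guide with and without the wait, in triplicate, from one lot. Should both fail, try further guides and assay RNA cleavage directly.

Once a guide and schedule work, use them for all six versions. Subtract the mix-only background from the 16-hour endpoints and divide each by its own nontargeting control, checking raw brightness too. Include Csm-free and catalytically dead controls, because dimming need not mean cleavage. Purify the two versions that best match the untagged complex, and confirm them in a direct cleavage assay, where preassembly remains appropriate.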